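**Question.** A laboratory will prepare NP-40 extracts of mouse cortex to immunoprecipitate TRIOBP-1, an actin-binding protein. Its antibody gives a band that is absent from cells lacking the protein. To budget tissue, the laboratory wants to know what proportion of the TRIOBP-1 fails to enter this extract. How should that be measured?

**Model answer.** Antibody specificity is the obvious worry, but the band's absence from cells lacking the target answers it.

The residue may hold several forms of one protein, which misleads whenever their sum is assigned to just one. Total iron, for instance, overstates nanoparticle mass when some iron has dissolved. Likewise, mild TRIOBP-1 pellets probably include much actin-bound protein, and can shrink even where aggregates are more frequent.

Here, however, the sum is exactly what is wanted. A molecule left on actin is as unavailable as one left in an aggregate.

Extract with the intended NP-40 buffer and spin as usual. Dissolve the pellet in urea and SDS, then blot equal tissue equivalents of pellet and supernatant within the linear range. Divide the pellet signal by their combined signal.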